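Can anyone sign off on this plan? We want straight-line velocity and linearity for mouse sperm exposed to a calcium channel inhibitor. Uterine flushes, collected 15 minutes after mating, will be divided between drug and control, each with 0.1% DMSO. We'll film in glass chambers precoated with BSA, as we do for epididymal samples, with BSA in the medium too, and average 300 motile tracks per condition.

Best answer: People will ask about solvent effects, but your DMSO is matched.

I would question reusing a blocking step on cells that have been through something new. A blocker suits certain cell surfaces, and applying it twice doesn't show that it suits another. Where it fails, whatever loosens or tightens the cells' grip will seem to alter their propulsion.

What is new for these sperm is ejaculation, during which accessory gland secretions probably modify them. Tethered ones can be counted as motile and lower both of your readouts. Should the inhibitor affect attachment, you could see a false effect on swimming or miss a real one.

Albumin in the medium still leaves some 75% of fresh ejaculated mouse sperm sticking to glass by the head, and you can't assume a precoat will do better. Validate the surface before testing the drug. Divide a fresh flush among bare glass, your BSA precoat and chambers coated on both faces with 0.5–1% agarose, dried thin and rehydrated at 37°C. Don't substitute epididymal sperm, which hardly stick anyway. Look for about 10% attachment or less, counting intermittent attachment, with no loss of tail activity. On a surface that passes, film both conditions at the same short interval, calculate kinematics from free tracks, and report the attached fraction with and without drug.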